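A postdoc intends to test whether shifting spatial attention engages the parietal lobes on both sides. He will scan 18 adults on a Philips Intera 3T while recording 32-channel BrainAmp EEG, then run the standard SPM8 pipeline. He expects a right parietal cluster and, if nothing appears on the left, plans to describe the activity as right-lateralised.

He should inspect the masks and mean functional images before reading the activation map. On this very setup, left parietal cortex can appear dark enough to be discarded as non-brain, which would produce exactly the result he expects. Voxels must exceed 80% of the global mean in all volumes of all participants, and those that fail are never tested at any significance level.

He should display first-level and group masks on the anatomy, calculate the percentage retained in each parietal region, and see whether holes coincide with dark patches.

To recover excluded cortex with usable signal, he can divide the grand mean of the normalised, smoothed mean images by each participant's own mean, guarding against near-zero values. He then multiplies that participant's smoothed volumes by the resulting map, refits both levels and confirms coverage. Rescaling is a practical remedy, but is not proven better than modifying the mask. Darkening shared by everyone persists, and may call for a lower intensity threshold plus an explicit brain mask, at the risk of noisier voxels.

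Because rescaling amplifies noise equally, he should compare temporal signal-to-noise across hemispheres, and claim lateralisation only after directly testing two adequately covered sides.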